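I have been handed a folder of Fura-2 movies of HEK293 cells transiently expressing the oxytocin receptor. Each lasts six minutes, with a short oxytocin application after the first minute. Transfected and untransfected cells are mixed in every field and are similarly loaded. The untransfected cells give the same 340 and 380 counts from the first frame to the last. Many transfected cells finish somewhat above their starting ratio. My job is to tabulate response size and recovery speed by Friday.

The usual approach is to subtract one resting value from each ratio trace, and its flaw is that it trusts the ratio to cancel fading. If one wavelength dims faster than the other, the resting level moves beneath the response and biases both height and decay. I would then need to fit an exponential to the frames before stimulation, project it forward and divide out the trend, keeping the tail out of the fit because it may hold real calcium signal.

Is that happening here? The untransfected cells carry the same dye, sit under the same light and cover the entire six minutes. Neither of their channels changes. That means I have no fading to remove, and a single resting value per cell is sound. It also means I can read the raised endings as calcium that has not yet returned to rest.

So I will proceed in the ordinary way. First I will register the frames, remove background at each wavelength and calculate 340/380 for every transfected cell.

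Next I will average each cell's first minute, dropping points more than two standard deviations from the mean, and take that average off its trace.

Then I will locate the maximum, calling its height A and its time tp, and fit the descent with A·exp[−(t − tp)/τ]. The table will list A, τ, the rate constant 1/τ and the initial recovery rate A/τ.

Finally I will go through the residuals. For cells that settle on a plateau, I will use (A − C)·exp[−(t − tp)/τ] + C, where C is the plateau height, and give the initial rate as (A − C)/τ. I will mark which model each cell needed. Weak responders with very slow fitted decays will get a flag, since those numbers may mostly reflect noise.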